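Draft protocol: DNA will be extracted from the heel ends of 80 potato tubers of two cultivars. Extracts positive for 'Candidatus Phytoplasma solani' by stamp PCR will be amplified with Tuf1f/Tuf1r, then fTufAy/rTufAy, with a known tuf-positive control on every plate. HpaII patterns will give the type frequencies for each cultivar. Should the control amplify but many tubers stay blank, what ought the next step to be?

Comments: A bad master mix is the natural first suspect, but a working control on the same plate sets that aside.

The weak point is having just one route from a confirmed infection to its type. If that route fails for some samples, repeating it may only lose the same ones again, and if it merges types, even the successes mislead. Your frequencies would describe only the cooperative tubers, with any tuf-d added to tuf-b.

In beet taproots, this PCR can leave nearly half of infections untyped, and different primers rescue most. The cause is unknown, so the same benefit in potato is only a possibility until you test it.

1. Before re-extracting, try a dozen weak or blank extracts with fusAF1/tufBR1, then semi-nested fusAF2/tufBR1. Choose annealing temperatures by a gradient on your control.
2. If bands appear, sequence a few to confirm them, and rerun the remaining failures this way.
3. Digest all products with HpaII at 37°C and separately with TaiI at 65°C to reveal tuf-d, using references amplified with the corresponding primers.
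4. Keep tubers that fail both systems as partial genotypes.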